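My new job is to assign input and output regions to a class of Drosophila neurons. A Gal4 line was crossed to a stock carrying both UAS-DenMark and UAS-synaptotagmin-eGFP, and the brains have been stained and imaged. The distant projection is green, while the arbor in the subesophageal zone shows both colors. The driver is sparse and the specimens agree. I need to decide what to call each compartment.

This double reporter can produce green subesophageal staining with unrelated drivers, so that signal may not belong to my neurons. Sparseness and repetition cannot remove something the reporter itself contributes. Since the warning rests on limited observation, I need to test our stock by processing reporter-only progeny beside the experimental flies, with identical staining and imaging. I will accept only puncta that lie on my cells' branches in single sections and exceed the variation among controls. Until then, I will report the main polarity, mention the puncta and the possible artifact, and leave local output unproven.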